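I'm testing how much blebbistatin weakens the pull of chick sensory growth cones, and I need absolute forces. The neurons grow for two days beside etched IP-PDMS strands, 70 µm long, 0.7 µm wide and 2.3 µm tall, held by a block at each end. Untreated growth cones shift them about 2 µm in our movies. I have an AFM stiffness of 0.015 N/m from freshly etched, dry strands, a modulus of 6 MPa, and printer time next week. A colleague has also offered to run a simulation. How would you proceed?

Spend the printer time on strands you can calibrate under liquid. Strands like these can lose about five sixths of their stiffness just by being immersed, so your apparent 30 nN is probably nearer 5 nN. Treat that as a placeholder, since the ratio has not been established across fabrication processes.

1. Print and etch matching strands beside the substrate edge. Mount the substrate at 90° so that the probe loads the thin dimension, as a growth cone does.
2. Pick a calibrated tipless cantilever whose spring constant, k_c, lies within a factor of three of the expected wet value, about 0.0025 N/m.
3. With everything submerged, take slow curves on bare substrate and halfway along a strand. Set S to the substrate slope divided by the strand slope. For cantilever tilt θ, k = k_c/[(S − 1)cos²θ].
4. Repeat in 37°C medium across two days, expecting little additional change. Push as far as your growth cones pull, because otherwise you are assuming linearity. If the curve bends, read forces directly from it.
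5. Take displacement δ from living cultures, as fixing or drying can warp the strands. Use F = kδ for central contacts, where a point load is a fair approximation. Near a block, measure the higher local stiffness.
6. Keep events in which one growth cone pulls and the strand recoils afterwards, then compare treated and control forces. Neuronal traction is roughly 5 to 10 nN, so revisit the calibration if controls average several tens.

The simulation cannot stand in for step 3. Without prestress, expect finite elements to give around a third of the wet stiffness, and 192EI/L³ around an eighth. Tension from shrinkage is a plausible but untested reason, so a mismatch need not mean your dimensions are wrong. Also decline any large-deflection multiplier derived for untensioned strands, because it overstates stiffening when tension dominates.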